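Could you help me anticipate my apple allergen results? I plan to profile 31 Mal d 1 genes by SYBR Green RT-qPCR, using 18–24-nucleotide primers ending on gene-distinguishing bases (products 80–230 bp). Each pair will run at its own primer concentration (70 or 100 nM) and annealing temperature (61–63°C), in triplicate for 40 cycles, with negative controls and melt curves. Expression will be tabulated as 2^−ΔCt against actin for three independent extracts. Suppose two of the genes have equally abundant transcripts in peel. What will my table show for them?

A Ct records how many cycles a product needs to reach a fluorescence threshold, so it depends on both the starting amount and the gain per cycle. The 2^−ΔCt calculation assumes that every product doubles each cycle and gives the same signal per copy. Your primers have to sit wherever the genes differ, and they run at low concentrations under different conditions, so their efficiencies are unlikely all to match.

Small differences compound. As a rough example, if one product doubles and reaches threshold at cycle 25, an equally abundant target growing 1.9-fold per cycle arrives two cycles later and appears about fourfold lower. At 1.8-fold per cycle, it appears over twentyfold lower. Length adds another bias, because a 230 bp product binds roughly three times as much SYBR Green as an 80 bp one.

Your table could therefore easily show the two genes several-fold apart, despite their equal abundance. Dividing both by actin leaves that ratio untouched. The bias also repeats in every well and extract, so it can come with tight error bars and clean melt curves.

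To compare genes, run a dilution series of a quantified plasmid or amplicon for each pair, including actin, under that pair's own conditions. Convert Cts to copy numbers and then normalise. Without that calibration, the table is useful for following one gene across samples, but unreliable for ranking different genes.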